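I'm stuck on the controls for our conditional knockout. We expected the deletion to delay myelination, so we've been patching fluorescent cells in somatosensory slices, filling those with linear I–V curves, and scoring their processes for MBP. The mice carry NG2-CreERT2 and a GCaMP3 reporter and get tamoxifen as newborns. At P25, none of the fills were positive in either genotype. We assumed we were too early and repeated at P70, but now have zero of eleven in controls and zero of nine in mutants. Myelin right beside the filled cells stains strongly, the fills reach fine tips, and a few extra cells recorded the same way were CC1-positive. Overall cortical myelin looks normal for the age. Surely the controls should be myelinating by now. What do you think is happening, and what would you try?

Most likely, picking by GCaMP3 fluorescence is selecting differentiating cells that aren't myelinating yet. Your controls clearly make myelin, but in these mice live fluorescence tends to fade with maturation, leaving the cells responsible too dim to pick. Both CC1 and a linear I–V curve appear before sheaths do, and labelled OPCs keep supplying new premyelinating cells, so waiting until P70 wouldn't remove the bias.

The fading isn't well characterised, so I'd confirm it in this order:

1. Reopen your existing stacks. Myelinating cortical cells have dozens of smooth internodes, tens of microns long, on thin connecting processes. Radial branches with tapering tips support the selection explanation. If you see internodes, go to step 4.

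2. Stain perfused P70 control sections for GFP, ASPA for mature cells, and BCAS1 for newly differentiating ones. If many ASPA cells are GFP-positive, they are probably just too dim to pick live. If almost none are, either the reporter shuts down or the labelled cells rarely mature. Add Sox10 on a neighbouring section, since astrocytes also have linear curves and can stain with CC1.

3. Patch five or so nonfluorescent oligodendrocytes under DIC with 0.2 to 0.5% biocytin and process them identically. MBP-positive sheaths would validate your method and implicate the selection.

4. If fills have internodes but still score negative, check the scoring. Dye occupies cytoplasmic channels and paranodal loops, whereas MBP sits in compact myelin, so look for MBP along each segment in single confocal planes without requiring exact overlap. Strong neighbouring staining at the same depth makes antibody failure unlikely.

For the real comparison, I'd use a bright, calcium-independent reporter such as Ai14, or membrane GFP from mT/mG for tracing sheaths, after checking that it stays bright in mature cells. This also separates reporter loss from failure to mature. Count the fraction of labelled cells with sheaths in fixed sections at around P14, P25 and P70, blind and with the mouse as the unit. Confirm deletion in labelled cells too.

For now, describe your fills as differentiating oligodendrocytes selected by live fluorescence. Your zeros say nothing either way about a delay, and normal overall myelin could reflect compensation by unrecombined cells.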